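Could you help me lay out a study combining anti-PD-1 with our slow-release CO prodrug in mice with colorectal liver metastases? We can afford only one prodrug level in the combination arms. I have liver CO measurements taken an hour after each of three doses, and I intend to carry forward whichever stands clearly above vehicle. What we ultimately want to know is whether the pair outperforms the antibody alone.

A design built on those readings could test the combination at a needlessly high dose. The liver's own CO is plentiful and variable, so a working dose can look just like vehicle.

First spend two to four weeks comparing each dose with its CO-depleted product, starting with about six tumor-bearing mice per group and imaging weekly. Commit beforehand to the lowest tolerated dose that meaningfully flattens the slope of log tumor signal, with the 95% interval for the slope difference below zero, accounting for repeated measurements. Build your antibody arms around that dose.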